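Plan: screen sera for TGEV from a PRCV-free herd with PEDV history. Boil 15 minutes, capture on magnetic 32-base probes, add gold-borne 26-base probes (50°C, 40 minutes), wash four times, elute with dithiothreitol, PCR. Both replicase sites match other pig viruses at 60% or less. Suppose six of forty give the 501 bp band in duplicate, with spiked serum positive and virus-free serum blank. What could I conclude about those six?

Let's start with what makes the band. Dithiothreitol releases thiol-linked DNA from the gold, and PCR amplifies that reporter, so the band tells us that gold stayed with the magnetic beads through four washes. The intended bridge is TGEV RNA bound to both probes. The 501 bp size confirms the reporter's identity, but says nothing further about what held it there.

Could PEDV RNA be that bridge, given the herd's history? At 60% identity or less, we have at least 13 mismatches across the 32-base probe and 11 across the 26-base probe. Such duplexes should not survive 50°C hybridisation and washing unless the matches fall in an unusually long run, and the same molecule would have to hold both probes. That is very unlikely. The relative we would really struggle to distinguish is PRCV, whose replicase is nearly identical to TGEV's, and this herd is free of it.

Could gold be retained with no virus at all, perhaps trapped in boiled serum protein, or could reporter contaminate the PCR? A little would suffice, so we take this seriously. But general stickiness or contaminated reagents should also light up the virus-free serum and many of the other thirty-four, while sporadic contamination should give discordant duplicates. We see neither pattern. Stickiness peculiar to those six sera remains possible, but nothing here points to it. The positive spike also shows that target can survive the preparation and be detected in serum.

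We can therefore conclude that those six sera most likely contain TGEV RNA, and that the PEDV history is not a credible explanation. We would report them as screen-positive for TGEV RNA, which does not establish infectious virus or its amount. If herd status depends on it, we would confirm with an independent RT-PCR on faeces or fresh serum, since sequencing this band would only read the reporter.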